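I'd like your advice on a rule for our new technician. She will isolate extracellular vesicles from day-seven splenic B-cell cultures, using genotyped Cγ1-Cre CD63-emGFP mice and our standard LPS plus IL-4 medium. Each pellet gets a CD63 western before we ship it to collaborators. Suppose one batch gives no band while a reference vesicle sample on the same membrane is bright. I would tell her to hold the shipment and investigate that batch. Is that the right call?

Yes, it is. There is a case in which a missing CD63 band should not count against a batch from these mice, namely when the cells receive only IL-4. That condition reliably shows CD9 but neither CD63 nor CD81, and it calls for a CD9 blot beside a medium blank.

Your cultures get LPS together with IL-4, so all three markers should be strong. The genotyping establishes that the mice carry the reporter, and a bright reference would show that the antibody and detection were working. An empty lane would therefore point to trouble with that batch or its loading.

I would give her this plan:

1. Hold the batch and check the total-protein stain for a loading or local transfer fault.
2. Rerun 10 µg under non-reducing conditions beside the reference.
3. If it is still negative, review cell viability, the addition of both stimuli, the spin settings and whether the pellet could have been lost.

Keep your CD63 rule, and have her remake any batch that stays negative.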